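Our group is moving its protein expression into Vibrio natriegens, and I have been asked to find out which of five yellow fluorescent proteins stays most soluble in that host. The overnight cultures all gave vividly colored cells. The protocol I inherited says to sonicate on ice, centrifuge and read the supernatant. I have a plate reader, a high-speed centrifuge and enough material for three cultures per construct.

Above all, I should score solubility from a mild detergent extraction with the sonication left out. Vivid color shows that protein has folded, but it may also have aggregated, and sonication can scatter those aggregates into the supernatant.

I'll keep temperature, maturation time and freezing identical, and add mEGFP and empty-vector cultures. Each gram of wet cells gets 4 mL of B-PER and 15 minutes of gentle rocking at room temperature. After setting aside some whole lysate, I'll centrifuge for 10 minutes at over 20,000 × g and resuspend the pellet in B-PER to match the supernatant's volume. My score is the supernatant's share of the combined fluorescence, using blanked, linear readings that should add up to the whole lysate.

The approach rests on informal experience with E. coli, and labs disagree even there, so I must validate it in this host. I'll divide some cultures between detergent and sonication. If mEGFP extracts fully either way while a candidate needs sonication, I'll suspect aggregation. If mEGFP stays in the pellet, I'll fix lysis before ranking anything.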